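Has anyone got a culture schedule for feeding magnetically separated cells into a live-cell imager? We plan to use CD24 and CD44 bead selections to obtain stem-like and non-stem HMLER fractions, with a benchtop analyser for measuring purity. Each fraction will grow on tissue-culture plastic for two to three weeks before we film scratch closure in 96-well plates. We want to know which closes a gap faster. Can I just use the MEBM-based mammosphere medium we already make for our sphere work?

Best answer: Begin with serum-containing complete medium instead. When these fractions grow attached in mammosphere medium, the non-stem cells die, and within two weeks the stem-like culture is mixed with epithelial-looking CD44-low/CD24-high cells. Your imager would be filming a mixed sheet with no partner. In complete medium, both phenotypes persist for about a month.

Success with spheres is a poor guide here. In suspension, the stem-like share rises because only those cells divide while the others survive poorly. That doesn't tell you whether a purified monolayer will stay pure.

The supporting work is limited and results are mixed across labs, so run this check even though you have HMLER.

1. Separate the fractions and measure their purity on your analyser. Above 99.5% works, but don't assume your beads reach that. Record viability, morphology and CD44/CD24 profiles as your baseline.
2. Make DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. Include 1 µg/mL puromycin only if your line is resistant.
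3. Grow each fraction attached in this medium for 14 days, with parallel wells in your mammosphere medium.
4. Compare every culture with its baseline. Both fractions must be viable, with the stem-like cells still mesenchymal and CD24-low, and the non-stem cells still epithelial and CD24-high.
5. On scratch day, stain again and use parental cells to place the gates. If the stem-like wells show rising CD24 or epithelial islands, check the medium before repeating the separation.

Use the whole recipe. The two media differ in many ingredients and the responsible one is unknown, so you can't assume that adding serum to your sphere medium will do the same job.

If complete medium keeps both fractions alive and distinct, commit to it. If nothing you test does, film the cells soon after separation.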